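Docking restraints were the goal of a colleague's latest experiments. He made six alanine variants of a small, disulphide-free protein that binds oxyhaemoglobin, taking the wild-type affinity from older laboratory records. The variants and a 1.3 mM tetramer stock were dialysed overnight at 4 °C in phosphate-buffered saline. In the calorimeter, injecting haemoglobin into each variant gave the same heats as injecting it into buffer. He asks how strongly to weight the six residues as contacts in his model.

None of these residues should become a restraint yet. Every run used haemoglobin that had stood overnight at millimolar concentration without reductant, and that treatment can eliminate binding even in the cold. The probable cause is surface damage from superoxide and peroxide formed during autoxidation. Wild type might have looked equally inactive that day.

He should start again with fresh proteins, including wild type, and dialyse them in buffer containing newly added 1 mM β-mercaptoethanol, or 70 μL per litre. Adding it to the existing tubes may come too late. He should then repeat the titrations and subtract a full haemoglobin-into-dialysate run. Alternatively, he can gel-filter fresh proteins and promptly inject each variant into 20–40 μM haemoglobin.

Support for this precaution comes from a single receptor system, so the wild-type control matters. If it binds the protected stock but not the original, preparation explains the failure. Variants that still give no signal need a second temperature and a pull-down or NMR check, since weakened binding can hide beneath the heat of haemoglobin dissociation.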